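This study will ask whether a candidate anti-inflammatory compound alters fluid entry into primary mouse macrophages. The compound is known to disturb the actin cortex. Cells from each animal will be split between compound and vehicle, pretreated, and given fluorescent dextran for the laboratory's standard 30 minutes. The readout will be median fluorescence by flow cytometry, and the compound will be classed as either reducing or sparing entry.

Classification will rest on two pulse lengths, because the standard reading reflects entry minus exit. In rapidly recycling Drosophila S2R+ cells, Latrunculin A slows both, and longer pulses can mask a large entry defect. Whether this compound does so in mouse macrophages is unknown, so the design will check for it.

Compound and vehicle samples will receive identical pretreatment, followed by pH-insensitive dextran for either 1 or 30 minutes. Matching samples on ice will supply the background. For each animal and pulse length, we will calculate R = (compound − background) / (vehicle − background). The main comparison will be between the two values of R.

If they match, the standard pulse will be retained for this compound. If R is low only at 30 minutes, we will investigate retention or delayed drug action before claiming an entry defect. If R is low at 1 minute and recovers later, we will class the compound as reducing entry and chase preloaded cells for increasing times to test for slowed efflux. A normal 30-minute value alone will not qualify it as sparing entry.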